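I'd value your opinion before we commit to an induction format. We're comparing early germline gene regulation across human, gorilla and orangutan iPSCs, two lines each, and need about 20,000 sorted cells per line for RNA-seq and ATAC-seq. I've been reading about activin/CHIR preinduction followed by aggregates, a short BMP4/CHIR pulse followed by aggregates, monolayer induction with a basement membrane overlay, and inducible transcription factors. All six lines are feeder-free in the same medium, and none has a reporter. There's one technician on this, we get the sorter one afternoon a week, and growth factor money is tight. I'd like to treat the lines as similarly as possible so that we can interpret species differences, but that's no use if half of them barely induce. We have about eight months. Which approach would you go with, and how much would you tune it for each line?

I'd go with the monolayer and basement membrane overlay. It needs roughly 10 ng/ml BMP4 rather than 200, takes little handling, and a few wells should supply your cells. It is mainly established for human cells, so pilot all six lines first.

- Spend two months testing three seeding densities against 10 and 30 ng/ml BMP4, using a 2% overlay and the standard SCF, LIF and EGF schedule.
- Tune density and plating recovery per line, but fix medium, matrix lot, cytokine dose and harvest day. Unequal efficiency is tolerable, since even 5% of a million cells covers you after sorting losses.
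- Sort on EPCAM and ITGA6, confirming in each species that the gate contains SOX17/TFAP2C-positive, SOX2-negative cells, because iPSCs carry both surface markers too.
- Collect three independent inductions per line, mixing species within each session and timing day 5 for your sorter afternoon. Add one earlier timepoint in a line per species to check developmental pace.

If two or more lines stay below about 5% by month three, move everything to activin/CHIR and aggregates, the best-established fallback, tuning only preinduction length. The short BMP4/CHIR pulse adds another sensitive timing window, while transcription factors require six engineered lines and override the regulation you're studying. If you do try the pulse, include BMP4-free aggregates as a candidate condition rather than a negative control, since further BMP4 can suppress induction after it. That is uncertain in apes, so check each line.

Aim to finish sorting by month six, and run one human line under any species-specific adjustment to measure its effect.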